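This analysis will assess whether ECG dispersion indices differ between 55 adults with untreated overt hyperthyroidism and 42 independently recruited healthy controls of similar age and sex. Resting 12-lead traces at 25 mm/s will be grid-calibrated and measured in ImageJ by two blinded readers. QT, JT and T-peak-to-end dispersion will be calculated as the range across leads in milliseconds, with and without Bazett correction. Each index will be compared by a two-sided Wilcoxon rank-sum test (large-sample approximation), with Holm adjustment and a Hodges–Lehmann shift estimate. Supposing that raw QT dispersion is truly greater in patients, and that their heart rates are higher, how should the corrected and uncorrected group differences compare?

Both differences should show greater QT dispersion in patients, and the Bazett-corrected difference should be the larger. Bazett correction divides each interval by the square root of RR in seconds, so it scales the range across leads up more at faster heart rates. As a rough illustration, 50 ms at 95 beats per minute becomes 63 ms, while 35 ms at 70 becomes 38 ms. A raw gap of 15 ms thus grows to about 25 ms, and the Hodges–Lehmann shifts should follow the same pattern.

The large-sample approximation could mislead if the groups were very small or nearly all values were tied. With 55 and 42 independent participants and finely measured intervals, neither applies, and skew or outliers do not disturb the null distribution of ranks. The Holm-adjusted p-values will therefore be used as planned.

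We will read the raw shift as the difference in measured dispersion. The further widening after correction follows arithmetically from the patients' faster rates and will not count as additional evidence of uneven repolarisation.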